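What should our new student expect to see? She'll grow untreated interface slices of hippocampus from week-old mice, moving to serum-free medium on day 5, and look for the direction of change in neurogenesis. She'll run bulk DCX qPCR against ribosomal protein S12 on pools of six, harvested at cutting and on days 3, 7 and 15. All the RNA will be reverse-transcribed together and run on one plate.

Batch effects are the common fear in a time course, but processing everything together takes care of them. Her plan does resemble a risky one, in which a cell-stage marker from the living brain is averaged across cultured tissue. That fails when the transcript stops following the supply of new cells. NeuroD1 can do so in these very slices, staying near baseline for two weeks as production falls about 90%, for reasons not yet established.

Her target, however, is DCX, and untreated slices of this age in this medium are just where it is known to follow the decline. She can proceed as planned, expressing each pool relative to the day 0 mean. She should expect roughly half on day 3 and 20–30% later, and can read that as falling neurogenesis.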